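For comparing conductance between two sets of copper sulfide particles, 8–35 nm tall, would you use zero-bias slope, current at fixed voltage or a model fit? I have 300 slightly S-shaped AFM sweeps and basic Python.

I would use the zero-bias slope, compared between particles of similar height. It suits slightly S-shaped curves and assumes no transport mechanism. Low bias also minimises the influence of copper ion movement, which can alter these particles during a sweep.

- Choose one window for both sets, starting at ±0.1 V, with at least 15 to 20 points. Run np.polyfit(V, I, 1) on that window and take the first coefficient as the conductance, G. The intercept absorbs the current offset.
- Halve the window as a check. If G shifts systematically by more than about 10%, narrow it or use a cubic fit and take the linear coefficient.
- Fit forward and reverse sweeps separately, averaging them if they agree. Flag jumps, saturation and slopes close to that of the bare substrate, which may indicate a short or a probe-limited reading.
- Take the median G for each particle, because repeat sweeps are not independent. Keep readings below the noise floor as upper limits and report their fraction in each set.
- Plot log10(G) against height, coloured by set. Over 8 to 35 nm, a size difference could easily pass for a material difference.
- Set a minimum height, because leakage between tip and substrate can mimic conduction up to roughly 20 nm. The limit is only a few nanometres on some setups, so check yours with insulating and conducting reference particles, and compare only above the height where the insulator falls to noise while the conductor stays high. Without references, use about 20 nm provisionally and report lower points as indistinguishable from leakage.

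If the retained heights overlap and the trends are roughly parallel, fit smf.ols("logG ~ height + C(group)", data=df).fit() using statsmodels.formula.api. Ten raised to the group coefficient gives the conductance ratio at equal height, and the same conversion gives its confidence limits. Otherwise, or if many readings are upper limits, compare medians in shared height bins.

Current at a fixed voltage is better if the low-bias signal is buried in noise. It also makes a useful cross-check, at perhaps ±0.3 V with the polarities kept separate. A physical model is only worthwhile with thickness or temperature evidence for a mechanism, since many models fit a mild S shape.

Before trusting a difference, plot G in measurement order and by probe, because tip wear can mimic one. Report the result as junction conductance, since it includes both contacts.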